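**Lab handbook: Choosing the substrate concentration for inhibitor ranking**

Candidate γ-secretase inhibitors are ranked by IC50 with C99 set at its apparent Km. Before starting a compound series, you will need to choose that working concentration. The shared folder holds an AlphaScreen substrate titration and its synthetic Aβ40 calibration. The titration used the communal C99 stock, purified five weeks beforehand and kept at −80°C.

Those five weeks in the freezer make the Km doubtful. Low-substrate readings can be distorted despite a healthy plateau, probably by aggregation, although evidence is limited.

1. Retitrate with C99 immediately after purifying it, because a wrong Km misplaces every inhibitor assay.
2. Serially dilute low-substrate reactions, because synthetic standards miss the artifact. Require constant dilution-corrected Aβ against C99-matched standards, or purify again.
3. Fit v = Vmax[S]/(Km + [S]) to obtain the working concentration.
4. Test compounds with fresh C99 too, because these assays run below saturation.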